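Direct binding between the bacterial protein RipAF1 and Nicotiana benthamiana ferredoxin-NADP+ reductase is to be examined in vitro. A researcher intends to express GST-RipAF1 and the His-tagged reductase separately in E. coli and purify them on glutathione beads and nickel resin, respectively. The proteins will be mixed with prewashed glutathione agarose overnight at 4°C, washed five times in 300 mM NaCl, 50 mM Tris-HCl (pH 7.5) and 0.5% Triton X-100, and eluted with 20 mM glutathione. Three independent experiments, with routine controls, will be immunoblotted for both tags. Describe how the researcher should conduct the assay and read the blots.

A His-reductase band in the GST-RipAF1 eluate indicates direct binding, because the proteins were purified separately and no plant protein is present to bridge them.

The researcher should first remove free glutathione from the purified bait so that it can rebind, then mix equal amounts of reductase with GST-RipAF1, equimolar GST alone, or beads alone. After saving an input sample from each, all tubes should be rotated overnight at 4°C, washed five times and eluted with 20 mM glutathione buffered to about pH 8. Inputs and eluates are then blotted with anti-His to detect the reductase and anti-GST to confirm comparable bait recovery.

Could the reductase simply stick to GST or agarose overnight? To mimic binding, it would have to survive five washes in 300 mM salt and 0.5% Triton, which remove most weakly adsorbed protein, and then come off during a gentle glutathione elution. Any that did so would also appear in the GST-only lane, which shares the tag, beads and incubation. The routine controls therefore already cover this possibility.

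Reductase present in every input but recovered with GST-RipAF1 alone is a positive result. Similar signal in the control eluates is background, and no signal despite good bait recovery means no binding was detected under these conditions. If the positive pattern recurs in all three experiments, the straightforward reading holds: RipAF1 binds the reductase directly in vitro.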